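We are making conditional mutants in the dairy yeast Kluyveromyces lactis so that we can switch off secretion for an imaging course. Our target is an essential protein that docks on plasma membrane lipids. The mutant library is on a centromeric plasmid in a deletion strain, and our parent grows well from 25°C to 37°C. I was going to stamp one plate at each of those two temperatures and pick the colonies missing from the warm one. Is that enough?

Add plates at 33°C and 35°C, because the hottest plate is not always the most restrictive. In baker's yeast, certain boi1 mutants cannot grow at 35°C but manage at 37°C, perhaps because heat boosts the lipid their weakened protein binds. Your pair of plates would miss anything similar. This may not happen in K. lactis, but checking is cheap. Measure the shelf temperatures and save every clone that grows at 25°C and fails anywhere above it. Spot dilutions beside the parent across the range, and run the course where each mutant actually fails.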